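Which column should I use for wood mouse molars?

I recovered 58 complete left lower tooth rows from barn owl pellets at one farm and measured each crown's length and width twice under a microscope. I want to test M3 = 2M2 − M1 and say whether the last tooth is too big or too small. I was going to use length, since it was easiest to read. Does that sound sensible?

Use both columns, because length alone can only tell you whether the tooth is too long or too short. Area may point the other way on those very jaws. If the second molar is relatively broad, it pushes up the expected area, and a tapering third molar can miss that target despite exceeding its expected length. Nobody has established which measure is preferable.

Average your replicates and make two sheets with the same 58 jaws, one holding lengths and one holding length times width. In each, work out (M3 − 2M2 + M1)/M1 per jaw. Resample whole jaws a few thousand times and take the middle 95% of the resulting means. Also fit M3/M1 against M2/M1 by reduced major axis in each sheet, looking for slope 2 and intercept −1.

Then write one conclusion for length and another for area. Two wholly positive intervals justify "too big", and two wholly negative ones justify "too small". Anything else calls for a look at the width ratios. Your sheets may well agree, since the flip is known from just one species.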